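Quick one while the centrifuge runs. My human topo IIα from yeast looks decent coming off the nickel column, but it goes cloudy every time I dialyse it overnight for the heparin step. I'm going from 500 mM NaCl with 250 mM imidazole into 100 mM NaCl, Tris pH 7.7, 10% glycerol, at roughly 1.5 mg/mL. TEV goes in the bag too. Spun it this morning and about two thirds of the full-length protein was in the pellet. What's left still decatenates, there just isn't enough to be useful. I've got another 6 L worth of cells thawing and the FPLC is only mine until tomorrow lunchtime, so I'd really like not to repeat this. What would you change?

Skip the dialysis. Topo IIα tends to aggregate in low salt, and a night at 100 mM is the likely culprit.

Add TEV directly to the nickel eluate at 4 °C, keeping 500 mM NaCl and 10% glycerol, with 1 mM DTT and 0.5 mM EDTA to mop up leached nickel. Use about 1:20 by mass, since salt slows it.

Tomorrow morning, dilute to about 250 mM NaCl with cold salt-free buffer, mixing gently, then spin and load immediately. Heparin tolerates the imidazole. Elute with a gradient to 1 M, and keep the flow-through. If the protein doesn't bind, reload at 200 mM.

Try a small aliquot tonight. If it clouds on dilution, use size exclusion in 500 mM NaCl instead. If it clouds during cleavage, leave the tag on.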